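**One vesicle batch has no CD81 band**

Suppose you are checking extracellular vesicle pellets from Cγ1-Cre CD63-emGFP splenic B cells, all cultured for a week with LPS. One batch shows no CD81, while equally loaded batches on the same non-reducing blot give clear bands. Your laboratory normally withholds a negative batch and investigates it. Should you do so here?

The stimulus sets which markers you can expect from these cells. After IL-4 alone, missing CD81 is no reason to reject a pellet, and CD9 against a medium blank is the appropriate test. These cultures received LPS, however, and CD81 is a suitable marker under that condition. The neighboring bands also show that the antibody works. Treat the result as an ordinary failed check. Withhold the batch, review culture health, pellet recovery and transfer in that lane, and repeat the blot or the preparation.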